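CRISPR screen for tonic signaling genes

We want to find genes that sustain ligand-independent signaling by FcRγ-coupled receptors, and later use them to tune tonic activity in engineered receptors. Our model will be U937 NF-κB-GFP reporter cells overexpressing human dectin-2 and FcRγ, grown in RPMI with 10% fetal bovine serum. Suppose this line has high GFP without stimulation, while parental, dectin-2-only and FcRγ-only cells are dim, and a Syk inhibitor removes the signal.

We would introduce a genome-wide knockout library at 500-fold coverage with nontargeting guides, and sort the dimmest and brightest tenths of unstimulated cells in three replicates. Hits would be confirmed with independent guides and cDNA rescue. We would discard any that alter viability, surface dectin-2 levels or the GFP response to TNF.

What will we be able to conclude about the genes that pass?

Your controls would make a good case that the GFP signal needs dectin-2, FcRγ and Syk. The dim parental and single-component lines argue against a leaky reporter or FcRγ overexpression alone. Independent guides and rescue address off-target effects, while your filters should remove most genes that simply affect survival, receptor delivery or shared NF-κB machinery.

The difficulty is equating unstimulated with unliganded. That is reasonable for a receptor whose ligand is absent from the culture, but dectin-2 is a lectin that recognizes mannose-rich glycans. U937 cells make glycoproteins that can carry such structures, and 10% serum supplies more. An overexpressed receptor could be clustered by weak binding on the same cell, on neighboring cells or on debris. That signal would also need both chains and disappear with a Syk inhibitor, exactly as you describe.

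This could shape the hit list. Knocking out a gene that builds the relevant glycans could dim a cell, while disrupting mannose trimming or MGAT1 could brighten it by leaving more mannose exposed. Such hits could reproduce, rescue and leave viability, surface dectin-2 and the TNF response intact. A pooled screen is fairly insensitive to ligands shared through the medium, but it would readily detect changes in a cell's own surface. Serum-free medium would therefore not settle the matter. Nor would discarding glycosylation genes, since other hits could be needed only to transmit a ligand-driven signal.

I cannot tell whether binding actually drives your baseline, but I am confident that this design cannot exclude it. As written, passing genes would be regulators of dectin-2-dependent reporter activity without added ligand. They might do nothing for an engineered receptor with a different binding domain.

Before screening, I would make a carbohydrate-binding mutant by altering the EPN motif, confirming that it reaches the surface at matched levels and has lost its response to mannan while still responding to antibody crosslinking. If it stays bright, run the screen in that line, where hits would support a much stronger claim of ligand independence. If it goes dim, your baseline probably reflects glycan recognition, and this is the wrong model for your aim.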